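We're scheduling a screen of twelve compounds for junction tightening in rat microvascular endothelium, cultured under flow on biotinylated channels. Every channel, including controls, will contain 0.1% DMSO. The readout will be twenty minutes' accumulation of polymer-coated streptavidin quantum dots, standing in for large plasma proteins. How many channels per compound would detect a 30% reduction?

Solvent effects would be the familiar objection, but your DMSO is matched throughout. Before counting channels, though, consider that you've chosen a substitute by its size alone.

A substitute reports on whichever path it takes. If most of it avoids the path being treated, even a strong effect barely moves the total.

Your compounds are meant to act between cells, whereas these dots appear to go through them, possibly owing to their coating. Real tighteners could look inactive, and something that reduces cellular uptake could become your best hit.

Similar size implies similar permeability only on a shared route, and these dots can show roughly four times the baseline apparent permeability of even an albumin-sized protein. Replication won't repair that. Switch to FITC-avidin, adding phycoerythrin-NeutrAvidin if you need a large protein, at about 0.1 µM in 1% albumin. Flush and image vehicle channels every two minutes for twenty minutes, on several culture days, and base your power calculation on the scatter in those protein permeabilities.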